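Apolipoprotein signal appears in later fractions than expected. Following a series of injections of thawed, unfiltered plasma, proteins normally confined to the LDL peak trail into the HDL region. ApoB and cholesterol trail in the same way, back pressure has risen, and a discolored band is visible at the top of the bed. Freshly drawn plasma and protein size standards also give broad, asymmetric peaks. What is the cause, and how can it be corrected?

The top of the column is almost certainly fouled with cryoprecipitate and aggregated lipoproteins from the unfiltered plasma. Uneven flow makes LDL trail into the HDL fractions, and the distorted standards confirm a column fault.

Replace the inlet filter and clean at low flow, reversed if permitted. For Superose, use one column volume of 0.5 M NaOH, then water and buffer until neutral. Remove persistent lipid with 30% isopropanol, watching the pressure.

Close any gap above the bed and rerun the standards. If peaks remain asymmetric, remove the top 2 to 3 mm of resin, or repack or replace the column.

Repeat the affected samples, first spinning at 10,000 × g for 10 minutes and filtering through a low-binding 0.22 µm membrane. This also removes some chylomicrons.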